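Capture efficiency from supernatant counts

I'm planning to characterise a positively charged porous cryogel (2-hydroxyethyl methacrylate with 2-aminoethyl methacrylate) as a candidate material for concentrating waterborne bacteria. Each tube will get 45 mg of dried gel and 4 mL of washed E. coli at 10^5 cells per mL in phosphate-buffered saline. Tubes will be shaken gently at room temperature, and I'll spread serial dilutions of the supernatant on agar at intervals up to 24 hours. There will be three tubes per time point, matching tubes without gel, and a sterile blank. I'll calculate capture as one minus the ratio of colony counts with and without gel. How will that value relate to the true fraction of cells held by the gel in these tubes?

Let's draw the two tubes side by side. Each starts with about 400,000 cells, and we are crediting the gel with any extra loss of colonies from the liquid. Background death in PBS and sticking to the tube happen in both, so the time-matched ratio should largely remove them. What happens only in the gel tube?

First, the dry gel takes up liquid, perhaps roughly half a millilitre. If it excluded cells, the supernatant would become more concentrated and we would underestimate capture. But most of that liquid enters large, connected pores that bacteria can also enter. The water in the polymer walls is probably only around one or two percent of our 4 mL. Unbound cells in the pore liquid aren't counted as captured, which is appropriate if we mean attached cells.

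Second, amine-bearing polymers can kill bacteria, and plates cannot distinguish death from removal. However, cells killed while attached are still held by the gel. To inflate our value, many would have to die and detach, or be killed or clumped by leached material. With a washed, crosslinked, hydrophilic gel in physiological salt, that should be minor compared with adsorption. Incubating cells in buffer previously exposed to the gel would check for leachables.

Third, we might worry that salts and organic matter in real water would alter binding. They could, but that concerns how well the result transfers to other samples. Both tubes here contain the same PBS, so it doesn't bias this measurement.

So we should expect the calculated value to approximate the true fraction held in these tubes, within plating error, with no large systematic bias. It will be least precise when capture is slight, because we are comparing two similar counts. We can report it as capture from PBS, while recovery of live cells from the gel would need its own measurement.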